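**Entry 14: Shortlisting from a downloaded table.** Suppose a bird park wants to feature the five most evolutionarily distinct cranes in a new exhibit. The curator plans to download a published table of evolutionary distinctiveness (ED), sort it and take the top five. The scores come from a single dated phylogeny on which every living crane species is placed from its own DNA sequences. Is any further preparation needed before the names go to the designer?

**Diagnosis.** The table can be used as it stands.

Sorting causes trouble when a table mixes scores calculated from a tree with scores imputed for species that the tree leaves out. Imputed values can be too high or too low, depending on how they were filled in, so a species may gain or lose a place that its true score would not justify. Labs report differing results on these errors, which is why a mixed table needs checking in the clade concerned.

Here, every crane sits on the same complete dated tree on the strength of its own sequences. Each score was obtained in the same way, by dividing every branch's length among its descendant species and adding up the shares from root to tip. There are no imputed scores to separate out, and recalculating on that tree would return the same numbers.

**Action.** Sort the ED column from highest to lowest, record the source and version of the table, and send the first five names to the designer.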